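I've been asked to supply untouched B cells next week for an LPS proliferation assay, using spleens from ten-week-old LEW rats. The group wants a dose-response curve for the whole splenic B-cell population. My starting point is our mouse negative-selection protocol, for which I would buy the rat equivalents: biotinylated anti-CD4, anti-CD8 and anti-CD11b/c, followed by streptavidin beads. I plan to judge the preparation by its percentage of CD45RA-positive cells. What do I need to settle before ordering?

Anti-CD4 is the item I can't carry over. Unlike their C57BL/6 counterparts, LEW marginal zone (MZ) B cells are mostly CD4-positive, with nearly half as bright as CD4 T cells. Going by the staining, I'd expect the beads to take many of them. I could then hand over very pure B cells whose response underrepresents the MZ subset.

First I'll stain unseparated cells for CD4, CD45RA, HIS57 and TCR, with an isotype control, and look at CD4 on single CD45RA-positive, HIS57-positive cells.

For the separation, my first attempt will use CD3 or TCR to remove T cells and CD11b/c to remove myeloid cells, with no anti-CD4.

I also need a better acceptance test than purity. I'll count MZ and follicular cells before and after the column, multiplying each subset's fraction by the total, and divide output by input for each. MZ recovery far below follicular recovery would mean selective loss. Once the two are comparable, I'll plate the cells with LPS.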